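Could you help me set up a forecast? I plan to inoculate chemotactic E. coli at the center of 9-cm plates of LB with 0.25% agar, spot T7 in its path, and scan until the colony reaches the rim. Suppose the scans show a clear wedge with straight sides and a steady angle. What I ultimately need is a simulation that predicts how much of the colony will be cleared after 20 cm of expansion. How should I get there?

Measure the longer run before fitting anything. Your wedge is typically transient: its flanks bend inward and rejoin, leaving a narrow infection traveling with the front. That can take about 30 hours, so extrapolating a small plate's angle can greatly overstate clearing.

Pour 200 ml of your medium per 24-cm plate. Spot 1 μl of cells near a corner and 1 μl of phage 2 cm ahead, covering a few to at least 10,000 plaque-forming units across plates, plus a phage-free control. Add mineral oil after an hour and scan every 10 minutes for about 48 hours.

Then build a reaction-diffusion-advection model with sequential infection stages, chemotactic infected cells, and separate nutrient and attractant fields. Use lysis rate ηR/(R+K) and burst size 1+βR/(R+K), where R is nutrient, K is the half-saturation constant, and η and β set the maxima. Suppress phage reactions below one virion per grid site, and fit chemotactic strength and bacterial diffusion to front speed.

Use the forecast only once it reproduces the large-plate outlines.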